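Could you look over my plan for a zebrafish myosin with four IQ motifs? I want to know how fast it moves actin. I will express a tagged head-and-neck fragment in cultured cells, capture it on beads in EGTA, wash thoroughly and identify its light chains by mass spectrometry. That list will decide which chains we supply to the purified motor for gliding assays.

Most people would supply only the enriched chains, but that leaves truncated human myosin-19 slow. Its heavily washed EGTA pulldowns enrich RLC12B and not calmodulin, yet full-speed gliding in EGTA requires added calmodulin, and extra RLC12B then slows it.

That pattern isn't established for your fish motor, so test it. Run pulldowns in 1 mM EGTA and 1 mM calcium, each against an IQ-free construct, keeping hits from either. Compare one preparation gliding in EGTA with and without calmodulin, adjusting from 4 µM. If movement becomes faster and more uniform, supply calmodulin whatever your list says.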